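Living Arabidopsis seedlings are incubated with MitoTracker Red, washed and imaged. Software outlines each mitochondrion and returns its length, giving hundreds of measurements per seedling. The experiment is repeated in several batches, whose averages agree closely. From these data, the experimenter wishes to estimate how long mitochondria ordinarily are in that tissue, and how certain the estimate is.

Each recorded length arises from an organelle that has been exposed to dye, imaged and outlined. Ignoring blur common to all labels, write a seedling's median as

M = L × b × c + e,

where L is native length, b is any physical change caused by staining, c is any distortion specific to the dye image, and e is random variation.

Averaging shrinks e, so the result approaches Lbc. Batches therefore agree whether or not bc equals one. With MitoTracker Red it can exceed one, although the evidence is too slight to supply a standard value.

To estimate L, remove both factors by measuring unstained plants expressing a mitochondrial fluorescent protein. This is the baseline. A second, differently targeted reporter checks the assumption that the protein leaves shape alone.

To isolate b, measure stained and mock-stained reporter seedlings in the reporter channel, matching handling, cell layer, light and segmentation. Their averaged medians estimate Lb and L, so percentage bias is 100 × (stained / mock − 1). Resampling seedlings gives its interval.

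Within stained cells, dye length divided by reporter length gives Lbc / Lb = c. Since b cancels, matching channels cannot clear the dye.

Finally, bc cancels between identically stained treatments only if it stays constant. Strong effects can thus remain visible, while their size needs a reporter.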